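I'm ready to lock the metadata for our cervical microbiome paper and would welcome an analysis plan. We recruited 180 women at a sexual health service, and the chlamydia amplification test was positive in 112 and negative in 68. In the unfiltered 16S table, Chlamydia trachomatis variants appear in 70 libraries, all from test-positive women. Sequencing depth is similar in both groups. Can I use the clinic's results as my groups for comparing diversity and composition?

Use the clinic's results as they stand, with 112 infected women and 68 controls. In a cohort with this much chlamydia, labels need revisiting when test-negative women carry chlamydial reads. Those can mark infections that the diagnostic swab missed, and they merit qPCR on separate specimens. Your pipeline clearly recognizes the organism, and even before filtering it appears only in positives, so you have no such cases to resolve.

Keep the 42 positives without reads in the infected group. Sequencing often misses chlamydia, and its silence does not override a diagnosis.

Go on to compare Shannon diversity by regression, and composition by PERMANOVA on Bray-Curtis distances, with a check for unequal dispersion. Account for library size and your prespecified covariates, such as age and recent antibiotics. Leave Chlamydia itself out of the community table for these tests so that it does not create the difference you are looking for. Control the false discovery rate when testing individual taxa, and state that infection was defined by the clinical assay.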